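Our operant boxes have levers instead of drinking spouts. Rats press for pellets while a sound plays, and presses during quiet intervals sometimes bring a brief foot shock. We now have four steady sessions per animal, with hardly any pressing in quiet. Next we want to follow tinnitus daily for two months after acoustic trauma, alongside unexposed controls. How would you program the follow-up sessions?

Most people would first switch off the shock, so that rats are never punished for responding to a phantom sound. But the shock is what maintains withholding. Once it disappears, controls also resume pressing in quiet, and the baseline cutoff starts flagging healthy animals.

Copy a mild, intermittent, capped training program into every follow-up session, for both groups. Use the lowest one-second current that interrupts each rat's responding. Spare the first two seconds of quiet, punish at most half of quiet presses, and allow only two shocks per preceding sound band and ten per session. Never deliver pellets in quiet. If your present settings differ, change them now and collect four new stable baselines.

Take the upper limit of those sessions as the cutoff, and look for consistent excess in at least one band through weeks five to seven. Sparse punishment can leave tinnitus-like responding visible, though apparent recovery may include relearning.

These settings come from licking tasks, so verify them on levers. Controls should stay within cutoff, and pressing during sound should hold steady.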